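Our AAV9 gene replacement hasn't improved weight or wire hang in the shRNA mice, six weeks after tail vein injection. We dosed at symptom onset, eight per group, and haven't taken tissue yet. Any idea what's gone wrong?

My first suspicion is that the shRNA is silencing your replacement gene too. Check its target site against the vector sequence today. Unless the site is absent or recoded, you probably need several silent changes across it, and even a human cDNA can match well enough to be hit. Confirm resistance by cotransfection before making more virus.

If it is already resistant, delivery comes next. Tail vein AAV9 reaches adult liver and heart well but relatively few brain neurons, and injections can miss. Take three treated mice plus untreated controls and measure vector genomes, transgene RNA and protein in liver and the affected tissue, fixing some for staining.

Few genomes everywhere means checking titre and injections. Genomes in liver but few in the target call for another route or capsid, such as neonatal intracerebroventricular dosing, or PHP.eB for brain in C57BL/6 mice. Genomes with little expression suggest silencing by the hairpin or an unsuitable promoter.

If the right cells express well, try dosing before onset, since single-stranded AAV takes two to four weeks to build up. Should that fail, test for hairpin toxicity with an independent shRNA, and include drug-treated controls if you induce with doxycycline. If your target is mitochondrial, those controls could miss harm confined to deficient mice, since dox also inhibits mitochondrial translation. This may not hold in your model, so check by comparing mice depleted another way, with and without dox.

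Keep following the remaining mice as their condition allows, because eight per group can hide a partial rescue.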